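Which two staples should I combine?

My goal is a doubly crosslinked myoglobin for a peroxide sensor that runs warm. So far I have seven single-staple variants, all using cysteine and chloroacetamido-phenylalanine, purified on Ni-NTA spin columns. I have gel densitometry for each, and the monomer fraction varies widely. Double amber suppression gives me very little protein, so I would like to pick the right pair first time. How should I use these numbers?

Most people would sort by monomer fraction and combine the top two. That could discard your best staple, because His-tagged, nickel-purified preparations can contain variable amounts of oligomer even when the geometry is good. Your ranking may partly reflect the workup.

Rebuild the ranking with all seven genes lacking the tag. For a C-terminal tag, adding TAA in front is enough. Apply cleared lysate to SP Sepharose in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and run a 60-minute gradient to 500 mM NaCl at 1 mL/min. Concentrate the full-length fractions, leave them overnight at about pH 8.5 to promote stapling, and exchange to pH 7.0.

Repeat the densitometry and verify the 36 Da loss. Then choose two compatible staples that close well, raise the melting temperature, and preserve heme binding and activity. Modest leftover dimer can be removed on Superdex 75.

Support for this is only qualitative, and tag, resin and buffer could each be responsible. Comparing your old and new rankings will show how much it matters for you.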